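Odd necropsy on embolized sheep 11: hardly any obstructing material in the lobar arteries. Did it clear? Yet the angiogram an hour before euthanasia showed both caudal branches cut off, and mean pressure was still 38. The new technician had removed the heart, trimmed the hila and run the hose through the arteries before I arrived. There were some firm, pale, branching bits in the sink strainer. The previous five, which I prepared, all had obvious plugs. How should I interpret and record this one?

It almost certainly didn't clear. The plugs were most likely dislodged during trimming and hosing, and those bits in the strainer are probably them. Established obstructions would not dissolve within an hour of that angiogram, and firm, pale, branching pieces fit arterial casts. Postmortem clot is usually soft, glossy and gelatinous.

If you still have the fragments, photograph them and fix them in formalin, labeled as recovered from the sink with presumed origin in sheep 11. Open both caudal arteries lengthwise and look for torn attachments, webs or residual material, then sample those sites and the distal lung. Histology showing organized thrombus or your embolic material would support washout.

I'd record: "Bilateral caudal branch occlusion on angiography one hour before euthanasia, with mean pulmonary pressure 38 mmHg. Heart removed, hila trimmed and arteries flushed before inspection. Little lobar material remained, and firm, pale, branching fragments were found in the strainer. Gross obstruction not assessable because of probable preparation artifact."

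Keep the animal's hemodynamic and imaging data, and treat gross clot burden as missing rather than zero. Flag the histology too, since hosing can damage endothelium.

For the next one, walk the technician through removing the heart and lungs together, with no rinsing until the arteries have been opened and photographed. Working over a tray catches anything that slips out.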